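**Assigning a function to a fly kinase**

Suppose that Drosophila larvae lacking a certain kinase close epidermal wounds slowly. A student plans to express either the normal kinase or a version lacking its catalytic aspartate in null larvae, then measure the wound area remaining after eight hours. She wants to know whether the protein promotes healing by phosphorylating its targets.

Two mutants that both appear inactive can give opposite answers in a rescue experiment. In RNase L-depleted prostate cancer cells, nuclease-dead R667A fails to restrain migration, whereas Y312A, altered at an activator contact, works like wild type. The evidence stops at that one variant and may not carry over to kinases, but the student can check.

She should chiefly add mutants disabled in other ways, such as at an activating site, alongside her two transgenes and an empty control. She should measure each protein's abundance and activity in larval epidermis, replacing any rescuer that remains active. She should also test a kinase-domain deletion, with its interaction domains whole, in null larvae.

Why would inactive mutants disagree? The cause is unknown. One substitution might disturb a protein interaction that the other spares, or the rescuing mutant might retain a little activity.

If all the well-expressed mutants fail, she should adopt a need for phosphorylation as an unproven working model. If a mutant without detectable activity and the deletion both restore healing, she should conclude that catalysis is dispensable for wound closure.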